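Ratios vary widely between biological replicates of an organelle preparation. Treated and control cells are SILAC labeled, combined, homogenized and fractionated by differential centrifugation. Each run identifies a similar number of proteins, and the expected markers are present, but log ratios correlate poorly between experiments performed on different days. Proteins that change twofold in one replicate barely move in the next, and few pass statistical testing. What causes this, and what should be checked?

The likeliest cause is variable fractionation. Mixing first cancels losses only when both labeled populations behave alike. If treatment changes organelle size or fragility, or a protein occupies several compartments, small differences in homogenization and pelleting alter its ratio. Finding markers says little about purity.

Check the following, starting with the existing data.

1. Inspect the ratio distributions. Median-center each run and require at least two quantified peptides. If most proteins are unchanged, poor correlation is expected, and sporadic twofold hits at low intensity are probably noise.
2. Compare organelle and contaminant marker intensities across runs. If their proportions vary, standardize cell concentration, strokes, spins and timing, and monitor breakage by microscopy.
3. Run the unfractionated mixtures. Reproducible ratios there point to the preparation, while variable ones point to confluence, passage or treatment, which should be standardized and checked against a known response.
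4. Analyze heavy cells alone. Incorporation should exceed 95%, and adding about 200 mg/L proline suppresses arginine conversion. Confirm that any label swaps were inverted during analysis.

The most direct test is to split one cell mixture into three preparations and inject one twice, separating preparation noise from instrument noise. If the preparations still disagree, add a density gradient or use immunocapture, then collect at least four biological replicates with label swaps and apply a moderated test such as limma.

If organelle marker ratios all shift together relative to the unfractionated mixture, one population may be recovered less well, which normalization may not fix. Compare yields from separate preparations and, if they differ, try mixing equal organelle amounts after isolation.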